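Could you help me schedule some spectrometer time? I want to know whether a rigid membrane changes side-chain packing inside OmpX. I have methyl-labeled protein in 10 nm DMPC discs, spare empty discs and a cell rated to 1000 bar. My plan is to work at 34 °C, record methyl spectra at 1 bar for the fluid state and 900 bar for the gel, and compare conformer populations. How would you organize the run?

Lower the temperature first, because both of your planned spectra would probably come from mostly fluid lipid. Empty discs gel near 540 bar at 34 °C, but a single small barrel can delay that by 600–650 bar, as though the sample were 10 °C warmer. You could conclude that rigidity has no effect without ever having reached the gel.

1. Predict the midpoint from P ≈ s(T − Tm) + ΔP, taking s as 60 bar/°C, the protein-free melting temperature Tm as 25 °C and ΔP as 600–650 bar. Your plan gives nearly 1200 bar, beyond your cell's rating.

2. Start at 25 °C instead. Loaded discs should begin fluid and reach their midpoint around 600 bar.

3. Before the long experiments, collect 1D proton spectra of both loaded and empty discs every 100 bar, waiting 15 minutes at each pressure. Find the sigmoidal inflections in acyl-chain intensity, whose separation is your offset. The empty discs will already be near theirs at 1 bar. Cool the loaded sample if its signals stay strong without an inflection, and warm it if they begin weak.

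4. Repeat a few degrees warmer to see that the inflection moves upward, and confirm that it vanishes in a low-melting unsaturated analog of DMPC. Gradual fading alone does not demonstrate gelation.

5. Pick your two comparison pressures from the loaded curve. Describe the upper state as gelled outer lipid with a probably fluid-like layer around OmpX. The evidence for two persistently disordered shells comes from scaffold-free simulations, and your spectra average over all shells.

6. Now compare the methyls. Those facing lipid may broaden, while interior ones may gain a second, slowly exchanging peak. Integrate both peaks before blaming losses on relaxation, since that transfer is the population change you want.

These starting values rest on one protein, lipid and disc size, and apply only at 25–35 °C. Your offset could differ even in sign, so let step 3 decide.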